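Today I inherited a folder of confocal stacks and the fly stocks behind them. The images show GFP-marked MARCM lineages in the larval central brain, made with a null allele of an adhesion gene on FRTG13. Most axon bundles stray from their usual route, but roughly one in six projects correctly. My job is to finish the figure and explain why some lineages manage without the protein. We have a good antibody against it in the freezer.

I don't yet know that those lineages lack it. Central brain neuroblasts can turn off intact tub-GAL80 and hand that state down, producing green heterozygous bundles. I'll repeat the cross, stain with our antibody, and call every genotype from the cell bodies before viewing axons. Penetrance will come from protein-negative clones, with failures reported and nothing dropped for looking normal. I'll also count clones per lobe in matched unshocked siblings, including empty lobes. If that rate is about a sixth of the induced rate, every true mutant may be misrouting.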